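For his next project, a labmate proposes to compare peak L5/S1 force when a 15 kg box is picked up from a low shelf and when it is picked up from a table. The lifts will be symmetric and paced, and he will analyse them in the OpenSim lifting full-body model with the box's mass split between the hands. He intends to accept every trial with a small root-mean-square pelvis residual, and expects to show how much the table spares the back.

The weak point is that the two conditions will not be equally biased. With hand forces derived from mass, a low-shelf pickup peak can be about right, whereas a table pickup tends to be overestimated by roughly 20–25%. He could therefore understate the table's benefit, and the error would not cancel within participants.

His acceptance rule would not protect him, because a root-mean-square value can stay small despite a brief spike. Not all labs get the same results, so he should check a few trials from each height himself. He should draw the vertical pelvis residual and L5/S1 force on one time axis, mark box contact, and treat any peak as unverified if the residual there is over 5% of peak net external force. He should report the maximum residual too.

Cutting out the contact frames could remove the very pickups he wants to compare. I would approve the plan with one change to the apparatus: measure both handles with six-axis load cells, and apply those loads in laboratory coordinates instead of the box's mass.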